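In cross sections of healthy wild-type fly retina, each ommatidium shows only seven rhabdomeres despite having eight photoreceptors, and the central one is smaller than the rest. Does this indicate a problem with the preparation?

No, that is exactly what a healthy retina should look like. The six large outer rhabdomeres belong to R1 to R6 and form a trapezoid. R7 and R8 share the central position, with R7 sitting above R8, so a cross section normally passes through only one of them. You see R7 in distal sections and R8 in proximal ones, and both are naturally narrower than the outer six.

Score seven as the full complement, and compare samples at a consistent depth, ideally the R7 level.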